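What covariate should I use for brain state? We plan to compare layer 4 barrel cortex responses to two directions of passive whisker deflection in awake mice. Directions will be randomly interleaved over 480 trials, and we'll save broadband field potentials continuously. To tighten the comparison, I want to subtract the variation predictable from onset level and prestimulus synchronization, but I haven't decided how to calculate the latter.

People will warn that state could differ systematically between directions, but random interleaving takes care of that.

What matters is that you're adjusting through a proxy, and the customary one was designed for other conditions. An adjustment removes only the variation its proxy tracks, so a poorly matched proxy leaves avoidable scatter.

The customary choice here is 1–5 Hz power over 1–50 Hz power, from the anesthesia literature. It misses part of the state dependence in awake mice, probably because their states differ up to about 20 Hz. Your error bars would be wider than necessary, and a small direction effect could escape you.

Fit the numerator band for each recording. In awake barrel cortex, expect that to account for about a quarter of response variance, against under a fifth with the convention. With direction in the model, try several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz on your layer 4 channel. Choose by five-fold cross-validated prediction within 70% of trials, never by the significance of the direction effect, and confirm on the other 30% that it leaves less scatter than 1–5 Hz.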